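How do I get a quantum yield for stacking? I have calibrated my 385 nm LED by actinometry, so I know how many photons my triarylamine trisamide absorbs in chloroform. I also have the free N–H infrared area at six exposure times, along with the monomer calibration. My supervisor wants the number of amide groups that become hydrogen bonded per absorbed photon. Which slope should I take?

Best answer: People normally convert free N–H loss into bonds, but here that can inflate the yield severely. Each photogenerated radical cation can alter several molecules' spectra, apparently through mixed-valence association, so subtracting radicals fails too. Calculate 1 − A/A₀, where A₀ is the area for fully dissociated neutral molecules. Multiply its rise by the number of amides, divide by absorbed photons, and report only an upper limit. Bands near 3200 and 1566 cm⁻¹ suggest oxidation, though evidence is limited, so check against EPR. Stacking requires 3290 and 1655 cm⁻¹ growth beyond a dark control, plus scattering support.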